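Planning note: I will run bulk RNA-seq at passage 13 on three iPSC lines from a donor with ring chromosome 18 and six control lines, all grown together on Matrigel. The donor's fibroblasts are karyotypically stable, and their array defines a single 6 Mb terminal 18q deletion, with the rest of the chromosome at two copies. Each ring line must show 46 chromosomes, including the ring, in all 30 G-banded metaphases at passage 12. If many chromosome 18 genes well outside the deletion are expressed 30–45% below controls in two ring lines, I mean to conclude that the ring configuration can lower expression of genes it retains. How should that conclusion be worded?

The size of the effect deserves attention first. Losing one of two copies predicts about a 50% reduction, and partial compensation or a mixed culture readily makes that 30–45%. To get the same result by repression, the ring would have to lose 60–90% of its output across many genes. That is possible, but missing DNA must be excluded before the genes can be called retained.

Whole-ring loss is an unlikely explanation. Finding the ring in all 30 metaphases puts ring-free dividing cells below roughly 10%, worth only a 5% expression deficit. Monosomic cells would need to reach 60–90% within one passage, which is implausible. Replacement of the ring by a duplicated normal homolog is likewise excluded by the karyotype and would restore dosage anyway. Shared culture conditions and six controls limit batch effects, while donor background is unlikely to lower many genes selectively on one chromosome.

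Loss of material within the ring is much harder to dismiss. Sister chromatid exchange can produce dicentric rings that break and reseal, and reprogramming then isolates individual cells whose rearrangements become fixed. A ring missing several more megabases still counts as a ring among 46 chromosomes, and its compact banding is difficult to read. The fibroblast array describes the starting population, not these clones thirteen passages later. An effect in only two of three lines fits clone-specific deletion at least as well as variable silencing. Allelic RNA counts would not separate them, since both deplete the same allele.

Word it as: “Two ring lines show reduced expression of chromosome 18 genes outside the deletion mapped in donor fibroblasts.” Further deletion within the ring is a substantial, unproven risk, so run SNP arrays on DNA from each ring line's passage 13 harvest. Add “consistent with ring-associated repression of retained genes” only for genes confirmed at two copies in the affected lines.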